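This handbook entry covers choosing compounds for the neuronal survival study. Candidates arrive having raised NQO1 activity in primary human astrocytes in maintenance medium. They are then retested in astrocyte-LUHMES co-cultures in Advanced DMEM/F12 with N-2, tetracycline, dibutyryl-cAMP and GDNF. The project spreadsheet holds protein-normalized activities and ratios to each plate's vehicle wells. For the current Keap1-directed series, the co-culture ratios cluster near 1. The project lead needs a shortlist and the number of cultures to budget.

A shortlist drawn straight from these ratios could discard working compounds, and a power calculation would demand huge numbers of cultures to no purpose. Advanced DMEM/F12-based medium can itself push astrocytic Nrf2 to an apparent ceiling. Active compounds then read about 1-fold, or slightly less, and dividing by matched vehicle hides the cause.

1. Seed astrocytes alone at their co-culture density in maintenance medium, the current neuronal medium and Neurobasal with B-27. Match the planned time in each medium. Omitting neurons isolates the medium's effect.
2. Give each group vehicle or 10 nM CDDO-Me for about 30 hours, since a known activator reveals how much response remains. Check that high NQO1 readings are in the linear range, to exclude an assay ceiling.
3. Calculate B = test-medium vehicle / maintenance-medium vehicle, and F = treated / vehicle within each medium. High B with F near 1 points to saturation.
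4. Compare Nrf2 siRNA with non-targeting siRNA. Only the former should remove the raised baseline. This is needed because NQO1 has other regulators.
5. If the response is saturated, replace the basal medium, trying Neurobasal with B-27 first and requiring B near 1 with F preserved. This is the decisive step. The responsible ingredient is unknown, and the rise persists without dibutyryl-cAMP or GDNF, so dropping supplements is unlikely to help.
6. Confirm neuronal differentiation and induction in the real co-culture. Support for Neurobasal is limited to astrocytes alone, from one supplier, in a formulation with 20 mM added KCl.
7. Retest and rank the candidates in the accepted medium, then set replicate numbers for induction from the new effect and variance. Pilot the survival endpoint there too, since it has its own variance. A raised Nrf2 baseline might also inflate apparent protection by astrocytes, although that is untested.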